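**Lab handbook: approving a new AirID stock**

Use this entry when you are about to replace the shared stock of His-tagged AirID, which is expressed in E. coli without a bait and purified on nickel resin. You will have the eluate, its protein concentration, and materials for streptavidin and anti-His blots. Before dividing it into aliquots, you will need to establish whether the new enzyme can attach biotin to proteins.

1. **Obtain a protein carrying the BirA acceptor peptide, AviTag.** This is the essential reagent. Unfused AirID from E. coli has no detectable biotin band even when active, so blotting it alone can condemn good stock. Inaccessible lysines and sluggish release of activated biotin are both unproven explanations.

2. **Check the substrate.** It must be unbiotinylated and run apart from AirID, so that new signal can be assigned to it. SUMO-AviTag is a convenient size.

3. **Assemble the reaction.** Combine 2 µM AirID, 1 µM substrate, 25 µM biotin, 1 µM ATP and 5.5 mM magnesium chloride. Prepare a matching tube without enzyme to expose background.

4. **Incubate for 30 minutes at 37 °C.** Take samples at the start and end to show that biotin was added during the reaction.

5. **Probe with streptavidin and anti-His.** The first detects labelling, and the second confirms that enzyme was loaded.

6. **Read the control first.** If it is labelled, fix that before going further. Otherwise, biotin on the substrate shows catalysis, however empty the AirID position looks.

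7. **Repeat weak or blank reactions with extra ATP.** The starting amount is very low and suits radiolabel detection. If nothing appears, examine expression, reagents and detection.

8. **Test proximity labelling separately.** Wild-type BirA also labels AviTag. One practical test, with no demonstrated advantage over others, uses cell-free AirID-p53 and GST-MDM2. The GST moves MDM2 clear of the labelled fusion. Mix 5 µL of each for one hour at 26 °C, then allow three hours with 500 nM biotin in 15 µL. Look for labelled GST-MDM2, controlling with unfused AirID and a non-interacting protein. Even a genuine partner can go unlabelled.

9. **Record the two tests separately.** They answer different questions. Aliquot and keep any stock that labels the acceptor substrate.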